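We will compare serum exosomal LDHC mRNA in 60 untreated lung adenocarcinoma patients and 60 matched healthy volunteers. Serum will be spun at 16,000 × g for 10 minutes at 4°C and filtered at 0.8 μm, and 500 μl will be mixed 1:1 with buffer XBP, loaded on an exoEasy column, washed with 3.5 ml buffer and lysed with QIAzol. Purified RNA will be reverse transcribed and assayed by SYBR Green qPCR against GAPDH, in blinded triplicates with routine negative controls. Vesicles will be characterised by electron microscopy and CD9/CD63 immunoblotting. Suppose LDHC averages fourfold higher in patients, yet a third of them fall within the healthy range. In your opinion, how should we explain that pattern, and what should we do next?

Following the RNA from the blood tube, I would first ask whether it comes from cells rather than vesicles. Your spin and 0.8 μm filter remove cells and nearly all large debris, and blood cells express very little LDHC, so carryover is unlikely to create a fourfold rise. The spin loses some large vesicles and the column captures more than exosomes, but both groups get the same treatment. Since QIAzol destroys the vesicles, characterisation needs a parallel, intact eluate.

The denominator also deserves a look. Platelets shed vesicles during clotting, adding GAPDH that could pull individual ratios down. To explain the whole group difference, however, GAPDH would have to come up about two cycles later in patients, which is unlikely with matched handling and will be visible in your raw Ct values.

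I would read the pattern as a real increase with biological heterogeneity. LDHC is a cancer-testis gene, reactivated strongly in some tumours and barely in others, and small tumours contribute few vesicles to the circulating pool. A fourfold mean is quite compatible with a third of patients overlapping the healthy range, and implies roughly 67% sensitivity at that cutoff.

Next, check that the low patients have ordinary GAPDH values and clean melt curves, then compare serum LDHC with stage and with LDHC in matched tumour tissue. I expect the low group to have mostly weakly expressing or smaller tumours. A fall after resection would support tumour origin, and diagnostic claims would need an independent cohort including benign lung disease.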